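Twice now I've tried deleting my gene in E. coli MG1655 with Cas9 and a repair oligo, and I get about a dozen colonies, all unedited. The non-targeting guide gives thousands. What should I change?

Change the recombineering step first. The drop from thousands of colonies to a dozen shows that Cas9 is cutting, and the survivors are probably escapers.

The likeliest problem is missing or poorly induced lambda Red, which MG1655 needs for efficient oligo repair. With an arabinose system such as pCas, grow at 30 °C with 10 mM arabinose and no glucose for at least an hour before harvesting at OD600 0.4 to 0.6. With pSIM plasmids, induce at 42 °C for 15 minutes, then chill. Electroporate fresh cells and recover for two to three hours at 30 °C.

Next, check the oligo. Use about 90 bases, with 45 on each side of the junction, matching the newly synthesised lagging strand. If unsure, try each strand separately. Add 50 to 100 pmol with about 100 ng of guide plasmid, and make sure the deletion removes the protospacer or PAM, or edited cells will die too.

Oligos also become less efficient for long deletions. Above roughly 1 kb, I'd use about 400 ng of double-stranded donor with 500 bp arms and all three Red proteins.

Next time, include a no-donor control and test the same cells with a kanamycin cassette carrying 50 bp arms (or another marker your plasmids lack). No recombinants at a known dispensable locus means Red is the problem. If only your gene resists, check the Keio collection for essentiality.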